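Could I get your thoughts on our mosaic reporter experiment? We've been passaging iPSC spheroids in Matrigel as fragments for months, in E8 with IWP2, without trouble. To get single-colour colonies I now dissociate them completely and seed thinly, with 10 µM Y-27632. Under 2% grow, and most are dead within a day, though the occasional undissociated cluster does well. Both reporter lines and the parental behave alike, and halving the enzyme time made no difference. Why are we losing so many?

My best bet is that E8 is too lean for isolated cells in gel. It has no albumin, and thin seeding removes the support from neighbours that fragments retain, which Y-27632 only partly replaces. Add 1% human or bovine serum albumin (100 mg per 10 mL, filter-sterilised) alongside your Y-27632 and IWP2, in both the cell suspension and overlay. This can work about as well as 10% CloneR, though not in every lab, so check it in your lines. Withdraw albumin after 24 hours, or keep it for five days if survival is poor. Alternatively, seed in StemFlex or mTeSR Plus with CloneR or the CEPT cocktail, then return to your usual medium after about four days.

To separate the causes, split one suspension and compare live/dead staining at 24 hours and colony counts on day five:

- Test with and without albumin, at your usual density and five to ten times higher. Rescue by either points to inadequate support.
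- Include a well with fresh Y-27632 in both gel and medium. Fragments survive without it, so a weak stock could go unnoticed.
- Omit IWP2 from one well only. It is a less likely culprit, and your cultures need it to suppress mesodermal differentiation.

Check viability before embedding too. Below about 85%, suspect harsh pipetting or too long on ice. An hour of Y-27632 before dissociation also helps.

If survival stays poor, grow colonies on laminin-521 and embed fragments from individual ones, or sort by colour and aggregate overnight if they needn't be clonal. Strain your suspension and confirm single cells after seeding, since surviving clusters can give mixed colours.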